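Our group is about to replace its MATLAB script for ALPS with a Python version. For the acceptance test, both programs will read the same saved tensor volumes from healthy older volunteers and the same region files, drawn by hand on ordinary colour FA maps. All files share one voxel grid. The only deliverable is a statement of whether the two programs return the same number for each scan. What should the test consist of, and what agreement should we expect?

The expected agreement follows from how the number is produced. A diffusion scan is reduced to one tensor per voxel, whose diagonal elements give diffusivity along x (left–right), y (front–back) and z (head–foot). A region file selects some of those voxels. The program averages the relevant elements over the selection and returns

ALPS = (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).

The output is therefore fixed by two inputs, the tensors T and the regions S. Call the programs' outputs M(T, S) and P(T, S). If both implement the same calculation, M(T, S) − P(T, S) = 0, apart from floating-point rounding.

The choice of S matters when the value is to be interpreted biologically or compared across placement methods. In healthy older people, regions from ordinary colour maps read about 0.1 higher than regions avoiding voxels whose middle eigenvalue exceeds 1.8 times the smallest. Unnoticed crossing fibres are a possible cause.

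Here, however, both programs receive identical T and S. If placement adds some amount d to a scan's index, it adds that same d to both outputs, and (M + d) − (P + d) = M − P. The source of d makes no difference to this subtraction. Masked maps and fibre modelling would add nothing to the acceptance test, so use the existing regions.

1. Choose a tolerance beforehand that suits the numerical precision, such as a relative difference of 0.00001 for single-precision data.
2. Run both programs on every scan with the saved files.
3. Compare the unrounded left, right and combined indices.
4. Where they disagree, compare the four regional means to locate the fault, looking at voxel indexing, tensor element order and the order of averaging.

When all differences fall within the tolerance, state that the programs agree and adopt the Python version.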